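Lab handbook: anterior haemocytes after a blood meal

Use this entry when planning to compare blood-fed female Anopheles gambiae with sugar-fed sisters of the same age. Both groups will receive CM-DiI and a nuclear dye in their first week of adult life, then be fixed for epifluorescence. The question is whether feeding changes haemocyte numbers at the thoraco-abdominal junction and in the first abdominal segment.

The customary preparation opens the thorax and abdomen, which can leave fewer first-segment cells identifiable. Glare from torn flight muscle that has absorbed dye is the favoured explanation, ahead of cells being dislodged by the blade.

1. Use females aged five to six days, so that the groups match.
2. Inject 0.15–0.20 µl of CM-DiI (75 µM is most likely right) with 0.75 mM Hoechst 33342 in PBS through the thoracic anepisternal cleft, to label cells and nuclei.
3. Incubate alive for 20 minutes at 27°C for uptake, anaesthetise on ice, and inject 16% formaldehyde to fix.
4. Remove only the head, legs and wings, keeping the counting sites undisturbed.
5. Count through the dorsal cuticle at 200–400×. Require both labels and a diameter of 9–18 µm, to exclude debris.
6. Check visibility in both groups, since cells can escape notice through cuticle and a blood meal could alter the background.
7. Record both sites in every fed and unfed female before allowing any dissection.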